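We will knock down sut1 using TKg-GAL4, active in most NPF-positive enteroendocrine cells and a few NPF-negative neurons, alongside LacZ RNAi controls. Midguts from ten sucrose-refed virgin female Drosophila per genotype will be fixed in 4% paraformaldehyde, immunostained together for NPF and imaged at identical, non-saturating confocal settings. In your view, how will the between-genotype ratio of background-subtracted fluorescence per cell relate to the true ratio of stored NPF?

Indirect immunofluorescence rises roughly in proportion to accessible antigen when antibody is in excess and the detector is not saturated. Staining the genotypes together and imaging them identically gives both about the same signal per unit of NPF, so that factor cancels in the ratio. Subtracting background removes the offset that would otherwise pull the ratio towards one. Cells should be sampled from the same midgut region and averaged within each gut, giving ten replicates per genotype.

The driver's neuronal activity raises the possibility that sut1 loss in the brain affects gut NPF indirectly. Any such effect, however, would change the peptide actually stored, and the staining would report that change faithfully. It bears on where Sut1 acts and leaves the relationship between fluorescence and peptide untouched.

The fluorescence ratio should therefore approximate the true ratio of stored NPF per cell, in both direction and size. A twofold brighter signal in the knockdown would mean roughly twice as much stored peptide.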